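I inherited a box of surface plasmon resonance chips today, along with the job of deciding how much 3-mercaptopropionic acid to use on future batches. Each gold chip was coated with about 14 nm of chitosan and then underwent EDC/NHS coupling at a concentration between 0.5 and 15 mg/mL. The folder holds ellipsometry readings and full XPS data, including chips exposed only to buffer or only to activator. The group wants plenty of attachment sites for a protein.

Sulfur signals from chips like these can come from thiol coupled to chitosan, thiol bonded to gold, or buffer residue. The survey adds them together. Since my polymer is merely adsorbed, surplus thiol may displace it, and the largest total could belong to the emptiest chip.

So I will open the thickness data first. Anything below the buffer chip has lost material, whereas falling short of only the activator chip could reflect fewer EDC adducts. Next I will plot gold percentage beside thickness. I cannot see displacement directly, but gold going up as thickness goes down would tell me the coating is leaving.

Then I will fit S 2p at about 162 eV for thiolate, 164 eV for thiol or disulfide, and 168–169 eV for oxidized species. Either thiolate or film loss disqualifies a chip. I must not wait for both, because thiolate shows up late.

For what remains, I will scale total sulfur by its 164 eV share and recommend the lowest concentration where that stops growing, provided film and thiol survive a soak in our running buffer.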